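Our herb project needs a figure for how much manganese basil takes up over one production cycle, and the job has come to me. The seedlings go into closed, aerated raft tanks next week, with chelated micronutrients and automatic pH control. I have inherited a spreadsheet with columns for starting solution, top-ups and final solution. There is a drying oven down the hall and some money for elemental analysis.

I should spend that money on tissue analysis first and calculate uptake from the basil itself. The spreadsheet only gives depletion. In closed systems, anything from none to over half of the manganese that leaves solution may not turn up in the plants, and chelation and stable pH don't guarantee recovery. I don't know where basil in our tanks falls, so it needs its own budget.

1. I'll have the fresh solution analyzed, since it may differ from the recipe, and total the inputs from the first fill, top-ups and pH dosing. I'll also sample seedlings for their starting content.

2. At harvest, I'll separate young leaves, mature leaves, stems and roots, including any earlier cuttings, then dry, weigh and analyze each. Mature leaves can be several times richer in manganese, so tips alone would read low. Roots need measuring because I can't presume they hold whatever is missing.

3. I'll multiply each dry mass in kg by its concentration in mg/kg, add the products, and subtract what the seedlings brought in. This is the uptake figure the project needs.

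4. I'll measure the leftover solution and calculate recovery as (uptake + final concentration × final volume) / total input. I'll do that for several elements and repeat it on later crops.

If most elements come to 90 to 110% and manganese falls short, I'll report the gap as unaccounted for. Precipitation and microbial oxidation are plausible but unconfirmed, and analyzing an acid rinse of the tank walls might help locate it. If every element is off together, I'll recheck volumes and drying. If one exceeds 110%, I'll look for an excess in the fresh solution.

Should tissue analysis fall through, I can say only that uptake was no greater than depletion. I won't knock off a percentage borrowed from another crop.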